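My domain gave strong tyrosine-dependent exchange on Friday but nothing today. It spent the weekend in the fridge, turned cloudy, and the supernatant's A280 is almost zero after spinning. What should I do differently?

Your protein precipitated over the weekend, so there was essentially no enzyme left to assay. Make a fresh prep, since the pellet is rarely worth refolding, and freeze it the day you purify it. Exchange it into 50 mM HEPES pH 7.5, 150 to 300 mM NaCl, 10% glycerol and 1 mM TCEP, flash-freeze single-use aliquots, and store them at -80 °C.

Most likely the domain is simply unstable for days at 4 °C, especially if concentrated, so keep it around 1 to 2 mg/mL. The buffer is the next suspect. Remove any imidazole promptly, avoid low salt, and stay at least one pH unit from the calculated pI. Oxidation can also contribute, which the TCEP should cover.

To find what matters, leave small samples in the fridge in the old buffer, the new buffer and the new buffer at a fivefold lower protein concentration. After three days, spin them and compare the fraction still soluble. Assay one frozen aliquot against the fresh protein too, to check that it survives thawing.

If freezing hurts it, try 50% glycerol at -20 °C. If it precipitates in everything, add 1 mM tyrosine as a stabiliser (removing it before specificity assays), or move to an MBP fusion. Friday's result is probably sound, but run your key repeats on purification day.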